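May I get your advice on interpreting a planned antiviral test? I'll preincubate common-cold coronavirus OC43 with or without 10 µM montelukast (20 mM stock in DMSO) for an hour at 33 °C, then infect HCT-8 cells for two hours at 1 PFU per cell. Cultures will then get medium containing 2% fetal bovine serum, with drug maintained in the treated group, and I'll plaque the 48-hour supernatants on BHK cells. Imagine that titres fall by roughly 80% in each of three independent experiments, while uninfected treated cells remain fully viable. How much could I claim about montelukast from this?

I'll start with the solvent, since the untreated group apparently receives none. Diluting 20 mM to 10 µM is a 2,000-fold step, leaving 0.05% DMSO. Cultured cells generally tolerate several times that, with trouble usually starting at roughly 0.5 to 1%, and damaging a viral envelope takes considerably more. Matching the DMSO is easy and tidy, but I can't credibly attribute a fivefold loss of virus to so little.

Next I wonder whether drug carried into the plaque assay could suppress plaques on the BHK cells. If yields are roughly 100,000 PFU per mL or more, countable wells will have been diluted at least several hundredfold. That leaves a few tens of nanomolar montelukast at most, far below the treatment concentration, so carryover is an unlikely explanation.

Then I compare the timings. At 1 PFU per cell, nominally 63% of cells are infected initially, and 48 hours allows further rounds. The control could plateau while treated cultures catch up, but that would tend to shrink the difference. More relevant to the wording, the drug meets free virions for an hour, is present during entry, and remains with the cells and their progeny virus for two days. The endpoint combines effects at all those stages. Full viability in uninfected treated cells makes loss of host cells an unlikely cause.

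I would be comfortable claiming that 10 µM montelukast, present from virus preincubation onwards, reduces infectious OC43 yield from HCT-8 cells by about 80% at 48 hours, equivalent to fivefold or 0.7 log10, without detectable cytotoxicity. That is modest, reproducible antiviral activity in culture. Identifying the affected stage would take separate virus-only and post-entry treatments, and potency would take a dose series. I wouldn't infer clinical benefit, since montelukast is over 99% protein-bound in plasma.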